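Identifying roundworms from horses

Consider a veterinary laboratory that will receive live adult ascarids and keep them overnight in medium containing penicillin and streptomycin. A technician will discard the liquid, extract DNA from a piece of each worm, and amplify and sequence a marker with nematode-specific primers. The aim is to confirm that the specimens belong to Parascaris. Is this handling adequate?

A marker sequence comes from whichever DNA the primers amplify, which here is the worm's own. Mycoplasma become a concern when culture medium is harvested for extracellular vesicles, because they escape routine plating and purify with the particles. That work requires specific testing of each day's harvest. In this case the liquid is thrown away, and mycoplasma cannot supply a nematode sequence, so neither extra antibiotics nor a mycoplasma assay is needed. Keep the usual handling, run the PCR with an extraction blank and a positive control, and compare the sequences with references.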